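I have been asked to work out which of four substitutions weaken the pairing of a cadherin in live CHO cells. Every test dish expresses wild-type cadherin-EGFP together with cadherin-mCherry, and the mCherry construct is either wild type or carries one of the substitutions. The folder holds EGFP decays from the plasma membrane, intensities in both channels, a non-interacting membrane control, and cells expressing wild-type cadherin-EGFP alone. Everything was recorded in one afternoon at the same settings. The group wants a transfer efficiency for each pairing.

Does the donor-only sample match the donor in every dish? That becomes a problem when the mutation is in the donor-tagged protein, because even a substitution far from the tag can come with a lifetime shift as large as the FRET effect. Each mutant donor then needs its own baseline.

Here the substitutions are all on the mCherry partner. The donor is wild-type cadherin-EGFP throughout, and that exact construct was measured alone in the same session. One reference is right for all five pairings, so I can use the files as they are.

I will take amplitude-weighted membrane lifetimes and calculate E = 1 − τDA/τD, with τDA from each pairing and the common τD from the EGFP-only cells. Then I will compare pairings at similar measured acceptor levels and low surface density, using the non-interacting control to see how much transfer crowding contributes. A substitution that lowers E beyond replicate scatter is a candidate for weaker pairing with wild-type cadherin, which co-immunoprecipitation could confirm.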